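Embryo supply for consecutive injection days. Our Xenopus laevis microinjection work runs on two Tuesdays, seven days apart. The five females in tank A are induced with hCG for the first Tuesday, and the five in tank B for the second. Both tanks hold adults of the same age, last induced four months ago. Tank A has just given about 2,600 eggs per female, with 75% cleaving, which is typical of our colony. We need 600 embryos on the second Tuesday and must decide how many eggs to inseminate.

Use the ordinary calculation, dividing the embryos required by the colony's normal cleavage proportion.

A second session needs an extra allowance when the same females ovulate again after only seven days. Such animals lay about as many eggs as before, but their eggs may fertilise less well, so one provisionally plans on 0.65 times the earlier cleavage proportion. Here the second Tuesday's eggs come from tank B, whose females have had four months of rest. They are having a first induction, and the allowance does not apply.

1. Confirm the animals' identities against the tank B records. The interval that matters is the time since each female last ovulated.
2. Take 0.75 as the expected cleavage proportion, and expect roughly 2,600 eggs per female. These figures are normal for the colony, and the two groups match in age and rest.
3. Inseminate 600 / 0.75 = 800 eggs, plus your customary margin for handling losses. At 100 eggs per dish, that is eight dishes before the margin. Allowing for re-induction would raise this to over 1,200 eggs and spend sperm and sorting time for no reason.
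4. Draw those eggs from several females, and label each clutch's dishes separately. Even rested frogs differ widely in egg number and quality, and a single clutch can fail.
5. Score about 200 eggs per clutch, or all those inseminated if fewer, as soon as cleavage is visible. An early count leaves time to fertilise more from the best female if the total looks short of 600.
6. Enter each female's egg count, cleavage proportion and induction date in the colony log. This keeps the planning figures current and shows the next user when she is available.
7. Return the females to rest for the period required by the approved animal protocol, so that they recover before further use.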